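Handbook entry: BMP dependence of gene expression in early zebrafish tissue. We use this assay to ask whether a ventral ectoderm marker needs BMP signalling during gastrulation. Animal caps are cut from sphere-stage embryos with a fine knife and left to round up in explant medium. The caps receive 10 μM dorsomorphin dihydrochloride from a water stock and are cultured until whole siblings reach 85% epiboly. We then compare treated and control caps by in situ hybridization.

Add the drug directly to the culture medium as usual. Whole embryos need more thought, because this salt is reported to dorsalize them much less at 10 μM when they remain in their chorions, so they should be dechorionated before dosing. That advice rests on one laboratory's unquantified observation, and restricted access is the likely but untested cause. Here the samples are excised caps. No chorion lies between tissue and medium, so no extra preparation is needed.

1. Thaw an aliquot of 10 mM aqueous stock from −80°C. Using aliquots avoids repeated freezing and thawing.
2. Line two dishes with a thin layer of 1% agarose in explant medium. The coating prevents sticking, and keeping it thin limits dilution of the drug.
3. Mix 5 μL of stock into 5 mL of medium for the treated dish, giving 10 μM. Use 5 μL of water for the control, since water is the vehicle.
4. Divide healthy caps from one clutch between the dishes with a fire-polished glass pipette. Keep them submerged, because the liquid surface can tear them, and carry over little medium.
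5. Culture in the dark at 28°C beside untreated whole siblings. Caps cannot be staged by epiboly, so the siblings serve as the clock.
6. When the siblings reach 85% epiboly, fix the caps in 4% paraformaldehyde overnight at 4°C. Wash and store them in methanol to preserve them for hybridization.
7. Stain both groups together for the same time, so that differences in signal reflect the treatment.

If the marker barely changes, check a known BMP target to confirm that the inhibitor worked, as you would in any drug experiment. Chorions cannot explain a weak response in these caps, and exposing them to pronase would only risk damage.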